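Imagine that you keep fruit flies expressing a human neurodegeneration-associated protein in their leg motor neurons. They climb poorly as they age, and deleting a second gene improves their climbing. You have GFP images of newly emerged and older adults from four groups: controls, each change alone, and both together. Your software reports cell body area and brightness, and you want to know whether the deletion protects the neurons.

Those numbers may reflect the deletion itself. In worms, losing ptl-1 alters soma appearance, while axon shape follows APOE4 dysfunction and rescue. That lesson rests on one laboratory's work, so test it afresh in flies. Define normal routes from controls, then blindly count kinked or hooked axons, including unbroken ones, and divide by axons scored. Compare ages before blaming guidance, since wiring errors should be present early. Count beading and loss separately, confirming loss without GFP. Trust whichever measures rank your groups as climbing does, with the deletion alone near control.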